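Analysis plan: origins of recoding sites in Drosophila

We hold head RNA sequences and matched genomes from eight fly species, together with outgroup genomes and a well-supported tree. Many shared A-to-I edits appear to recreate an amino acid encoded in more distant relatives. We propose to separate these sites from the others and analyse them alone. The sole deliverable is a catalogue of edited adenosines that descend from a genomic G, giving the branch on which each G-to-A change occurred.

We will sort the sites by ancestry as proposed. Such sorting causes trouble when "restorative" is taken to mean "merely compensatory", since a formerly tolerated G is also compatible with useful editing. A study of usefulness would have to retain all sites, set a lower bound on those preferring G under a no-benefit model, and test for the resulting substitutions. Our catalogue records only where and when G became A. Ancestral reconstruction answers that directly.

1. We will confirm that each site is A in the matched genome and shows G in RNA, so that polymorphisms are not mistaken for editing.
2. We will align one-to-one orthologs by codon and remove unreliable regions, because misalignment creates false changes.
3. We will reconstruct nucleotides at every internal node by maximum likelihood. Only genomic sequences will be used, because transcript assemblies can carry an edited G.
4. We will retain sites with a supported ancestral G followed by A, requiring a posterior probability of at least 0.95 for both states. Uncertain cases will be listed as unresolved.
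5. We will assign each change to the branch between those nodes, or to a span of branches where intervening nodes are ambiguous. A change inherited by several species will count once.
6. We will compare the complete edited and ancestral codons before calling an edit restorative, since neighbouring positions may also have changed.
7. We will repeat the reconstruction with alternative outgroups and substitution models, and flag assignments that move.

Each entry will give the position, editing level, ancestral residue, branch and support, with no claim about fitness. Evidence on the adaptive value of shared recoding is inconsistent between labs even in cephalopods, and it cannot be assumed to transfer to flies. Readers pursuing that question should test how their result depends on the taxa included and on how ancestral editing is assigned.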